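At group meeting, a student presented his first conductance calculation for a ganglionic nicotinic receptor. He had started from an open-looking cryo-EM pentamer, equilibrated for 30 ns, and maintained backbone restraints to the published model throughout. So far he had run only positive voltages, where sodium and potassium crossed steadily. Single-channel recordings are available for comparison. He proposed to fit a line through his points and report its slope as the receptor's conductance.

Steady outward flow says little about inward flow. Incoming cations may depend on fenestrations between neighboring extracellular subunits, and these can be constricted in a structure whose gate is open. His restraints would make that constriction permanent, potentially leaving only a fraction of the true inward current. Adding negative voltages could expose the problem, but correcting it requires time for the protein to move.

He should restart with 5 ns of backbone restraint at 5 kcal/mol/Å², a 20 ns gradual release, and 25 ns unrestrained. Then comes the part that matters most: around four independent runs of 1 µs each, with a free backbone and no field. Distance restraints of about 0.25 kcal/mol/Å² keep the agonist seated.

Plots of per-domain RMSD, pore hydration, and pore, apical and fenestration radii will show when drift ends. Only later frames qualify. He should commit to at least two with hydrated pores and ordinary fenestration sizes before measuring conduction. Closed frames must be rejected. If none stay open, restraining the pore alone during relaxation is sensible but unproven.

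Next he should pin each backbone to its selected frame at 5 kcal/mol/Å² and run the published model alongside. Each needs 0, ±100 and ±250 mV, with the field equal to voltage divided by box height, in at least triplicate 150 ns runs. Sparse crossings call for longer runs. Net charge per unit time gives the current, and the two slopes and their ratio go beside the experimental values.

Should unexplained rectification persist, he can distinguish lateral from apical passages and look for ions that reach the vestibule but turn back. Losing the asymmetry in a transmembrane-only model implicates the removed domains, although that model exaggerates conductance. Experience with this correction is slim, and he should expect improvement rather than exact agreement.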